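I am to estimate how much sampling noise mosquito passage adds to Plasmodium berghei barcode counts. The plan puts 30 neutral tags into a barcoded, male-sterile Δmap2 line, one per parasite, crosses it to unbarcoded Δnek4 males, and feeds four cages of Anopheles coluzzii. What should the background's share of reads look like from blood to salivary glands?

Inheritance says 50% throughout, provided that the deletion affects nothing beyond its purpose. But removing one part can disturb whatever else relies on it. Even a tidy bacterial deletion can be unrecoverable, possibly because it weakens expression of essential genes next door.

My tags are neutral, but their carrier may not be after fertilization. On the little evidence available, Δmap2 gives a steady 50% in blood and a lower, erratic share in oocysts and sporozoites, perhaps through impaired sporozoite development. I would mistake that biology for sampling noise.

I'll request Δhap2 instead, and calculate background reads over all barcode reads in blood, day 12 midguts and day 21 glands. Only if each cage stays near half, about as tightly as the blood does, will I use the tags to estimate noise.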